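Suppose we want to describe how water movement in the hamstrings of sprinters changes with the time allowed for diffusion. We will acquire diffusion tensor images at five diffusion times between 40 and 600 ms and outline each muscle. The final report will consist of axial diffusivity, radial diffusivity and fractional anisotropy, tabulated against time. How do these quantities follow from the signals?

Fit a separate tensor at each diffusion time, using that acquisition's own diffusion weightings. The reason lies in how the signal forms.

Water displacement along a gradient direction g attenuates the signal, so that at modest weighting b, ln(S/S0) = −b·gᵀDg. Given longer, more molecules meet fibre membranes, so the tensor D itself changes with time.

Diagonalising D gives eigenvalues λ1 ≥ λ2 ≥ λ3. Movement is easiest along the fibres, so axial diffusivity is λ1 and radial diffusivity is (λ2 + λ3)/2. With m as the mean eigenvalue, fractional anisotropy is √[1.5·Σ(λi − m)²/Σλi²].

A further assumption would enter if we converted the radial curve into fibre size using the random permeable barrier model with free diffusivity fixed. Setting that constant too high lowers diameter and raises permeability, while setting it too low reverses both errors, so we would have to estimate and vary it.

Our report stops at the tensor quantities, and no assumed free diffusivity appears anywhere in their derivation. We therefore calculate all three and tabulate them directly.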